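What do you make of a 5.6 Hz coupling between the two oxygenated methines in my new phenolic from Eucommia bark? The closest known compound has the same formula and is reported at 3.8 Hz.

I wouldn't assign a configuration or claim a new diastereomer from 5.6 Hz. Assuming an acyclic arylglycerol or 8-O-4′ neolignan, both common in Eucommia, my first suspicion is a solvent difference. In chloroform-d, erythro neolignans typically give 3 to 5 Hz and threo 7 to 8 Hz, but methanol and DMSO disrupt internal hydrogen bonding and can bring both near your value.

Rerun it in the published solvent, measuring the benzylic doublet and comparing carbon shifts.

- If the coupling drops to about 3.8 Hz and the shifts match, you probably have the known compound or its enantiomer. Compare optical rotation and ECD.
- If it stays larger and shift differences cluster around those methines, the other diastereomer is likely.
- If shifts differ elsewhere, check the linkage and methoxy positions by HMBC and NOE for a regioisomer.

Should that remain ambiguous and you have a free 1,2- or 1,3-diol, convert about 1 mg to the acetonide with 2,2-dimethoxypropane and catalytic tosic acid. The ring makes NOEs interpretable, and a six-membered one gives about 9 Hz for diaxial protons versus 2 Hz for cis. Otherwise, use carbon-proton couplings supported by DP4+ calculations.

Record the rotation and ECD before committing any scarce material to a reaction.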